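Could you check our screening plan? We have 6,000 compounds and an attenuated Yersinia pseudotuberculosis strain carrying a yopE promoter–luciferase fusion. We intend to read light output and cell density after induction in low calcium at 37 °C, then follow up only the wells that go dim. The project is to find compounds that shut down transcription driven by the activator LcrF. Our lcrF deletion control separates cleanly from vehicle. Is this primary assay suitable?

Yes, go ahead. This reporter causes trouble when you want modest secretion inhibitors, because they reach the promoter only through feedback that appears to need a strong block. You want transcription inhibitors, and transcription is what your reporter measures.

Normalize light to density, set the cutoff from replicate noise, and repeat the hits. Exclude toxicity and luciferase inhibition. Then retest at 37 °C in high calcium, where secretion feedback is off, using your deletion to show that a further decrease is detectable. Advance compounds that still lower expression while sparing unrelated genes and virulence plasmid copy number.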